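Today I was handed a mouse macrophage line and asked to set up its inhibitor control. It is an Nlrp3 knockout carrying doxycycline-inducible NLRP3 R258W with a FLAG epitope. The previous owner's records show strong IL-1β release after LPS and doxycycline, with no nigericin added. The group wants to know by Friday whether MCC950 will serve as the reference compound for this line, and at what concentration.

The main thing is to get an MCC950 titration onto the cells before induction. This protein starts signaling as it is made, and a late dose cannot remove IL-1β already in the medium.

Do I have reason to expect failure? Resistance can arise when a fused targeting or oligomerization domain forces NLRP3 into clusters that signal unprompted, apparently by loosening the closed NACHT conformation that the drug holds. But this construct carries only FLAG, which is no scaffold. Its activity comes from R258W, and that mutant remains sensitive. Signaling without nigericin does not by itself predict resistance, so I will run the ordinary assay.

1. I will seed equal numbers of cells in triplicate wells, including uninduced wells that receive LPS to define the background.
2. I will add vehicle or MCC950 at 0.1, 0.3, 1, 3 and 10 µM, with matched solvent throughout.
3. After 30 minutes, I will add LPS and doxycycline, leaving the drug in place.
4. About 11 hours later, I will collect supernatants and measure IL-1β by ELISA, diluting samples into the range of the standards.
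5. I will check the drug stock on primed wild-type cells stimulated with nigericin. I will also measure TNF and viability in drug-treated, uninduced wells given LPS, to catch effects on priming or cell health.
6. I will plot 100 × treated/vehicle against concentration and repeat the experiment on another day.

I expect a dose-dependent fall with strong inhibition toward the top of the range. For routine use, I will recommend the lowest concentration that reaches the bottom plateau while sparing TNF and viability. Nothing here calls for extra inhibitors or new mutants, so Friday is realistic.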